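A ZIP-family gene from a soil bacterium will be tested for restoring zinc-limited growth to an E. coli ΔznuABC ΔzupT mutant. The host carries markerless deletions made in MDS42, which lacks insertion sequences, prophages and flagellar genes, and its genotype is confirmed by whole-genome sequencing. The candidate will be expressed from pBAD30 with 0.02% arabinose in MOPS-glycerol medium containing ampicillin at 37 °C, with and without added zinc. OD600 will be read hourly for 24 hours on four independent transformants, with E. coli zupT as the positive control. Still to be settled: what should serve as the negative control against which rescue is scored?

The negative control should differ from the test strain only in the candidate gene. The untransformed mutant cannot grow in ampicillin, while an uninduced construct may leak enough transporter to matter and also lacks the arabinose. Empty pBAD30 avoids both faults, provided nothing in this system makes it misleading.

Arabinose is one consideration, since MDS42 ordinarily retains the ability to consume it. At 0.2 g per litre it could support roughly 0.2 OD600 units, enough to distort a comparison between induced and uninduced cultures. An induced empty-vector culture receives the same carbon. Induction may fade as the sugar runs out, but only a few doublings then remain, and the zupT control faces the same limitation.

Background zinc is another. At around a hundred thousand atoms per cell, a dense culture needs only a few tenths of a micromole per litre, so trace contamination may permit some growth. That is precisely the baseline an empty vector measures, and its separation from zupT shows whether the medium is limiting enough. Suppressors are unlikely to blur this separation. The deleted genes cannot revert, the host has no insertion sequences to activate other uptake routes, and a rare point mutant would scarcely overtake four independent cultures alike within a day.

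Finally, an empty vector does not reproduce the burden of making a membrane protein. Such burden normally slows growth, which works against false rescue, and it would be apparent in the zinc-supplemented cultures. A transport-dead variant would match it only if the substitution abolished activity while preserving folding and abundance, neither of which is known for this protein. Building one is unnecessary for a question about restored growth.

The negative control will therefore be the same ΔznuABC ΔzupT host carrying empty pBAD30, as four independent transformants in identical medium with arabinose and ampicillin, with and without zinc. Faster growth than this control under limitation, with the advantage narrowing when zinc is supplied, can be scored as rescue with high confidence.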